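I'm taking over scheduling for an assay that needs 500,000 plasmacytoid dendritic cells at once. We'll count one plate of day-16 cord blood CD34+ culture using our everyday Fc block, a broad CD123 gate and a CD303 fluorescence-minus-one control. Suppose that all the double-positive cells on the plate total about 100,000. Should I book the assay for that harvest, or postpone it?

The threshold comes from leaving a reagent out, so anything it does by merely being there gets counted as its specific effect. With CD303 antibody, that can add many CD123-intermediate cells, which bind it nonspecifically, probably through CD64, even after conventional blocking. Human IgG plus a commercial Fc blocker nearly removes their signal while preserving it on CD123-high cells. Our count may well include such impostors.

To spoil my decision, though, the error would have to turn too few cells into apparently enough. It only adds cells, and the supposed total is already just a fifth of what we need. Removing every false positive would widen the shortfall.

Restaining couldn't change this booking. I'll count the usual way and, if the total is around 100,000, postpone the assay.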